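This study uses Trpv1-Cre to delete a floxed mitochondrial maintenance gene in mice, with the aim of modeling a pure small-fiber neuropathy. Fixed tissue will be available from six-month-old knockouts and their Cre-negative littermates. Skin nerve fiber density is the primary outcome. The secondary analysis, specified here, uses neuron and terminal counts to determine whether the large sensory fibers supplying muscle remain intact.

A quick verdict from lumbar ganglia and leg spindles could wrongly declare this neuropathy pure. Proprioceptors differ molecularly by target, and embryonic Trpv1 expression extends the deletion to some that supply back muscles, which are scarce at L3-L4. Whether they need this gene is unknown.

We will therefore compare genotypes for parvalbumin/Runx3 neurons at T6-T9 and L3-L4 separately, absolute numbers of innervated spindles in erector spinae and gastrocnemius, and VGLUT1 boutons on median and lateral motor column neurons. Sparing will require normal thoracic, back muscle and median column values.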